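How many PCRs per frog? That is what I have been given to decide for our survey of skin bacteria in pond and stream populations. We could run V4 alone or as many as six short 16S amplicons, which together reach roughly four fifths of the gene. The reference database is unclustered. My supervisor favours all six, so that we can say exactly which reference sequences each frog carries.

Six will sharpen the answer considerably, but I cannot promise exact entries. In an unclustered database, a panel of that reach singles out about 40% of sequences, roughly double what V4 manages. That figure belongs to one panel and database release, so our budget should rest on our own count.

First I tidy the references: expand those with up to three ambiguous bases, drop those with more, and remove duplicates. Next I simulate PCR with up to two mismatches per primer. The important detail is keeping only bases we will actually read, since differences elsewhere are invisible. I then bin entries that agree in every region and tally the bins of one, repeating as each amplicon joins the panel.

Swab reads will be sorted by primer, matched to references and fitted across all regions together. Beside each group I will put the exponential of its Shannon entropy, meaning how many candidates effectively remain.

Every amplicon costs a PCR and splits our reads, so I will order those that appreciably shrink the bins and tell my supervisor to expect groups.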